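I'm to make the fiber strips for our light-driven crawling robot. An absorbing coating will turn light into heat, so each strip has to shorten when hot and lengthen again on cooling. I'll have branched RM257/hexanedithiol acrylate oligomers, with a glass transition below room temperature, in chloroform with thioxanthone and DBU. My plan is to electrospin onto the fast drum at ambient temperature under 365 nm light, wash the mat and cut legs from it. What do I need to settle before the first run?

The drum temperature comes first. My instinct is to keep such soft fibers cool so that they won't merge or relax, but in this chemistry that gives worse mats. Infrared warming of the collector improves both fiber definition and mesogen alignment, and my legs need that alignment to move.

I'll aim a 250 W infrared lamp at the drum and bring its surface to about 50 °C. Then I'll spin the same solution with the lamp off, changing nothing else. After washing both mats in dichloromethane, I'll look at shape by electron microscopy and alignment by polarized microscopy, since a mat can pass one and fail the other. If the warm mat is worse, I'll lower the temperature, and otherwise I'll keep it. Two poor mats would send me back to initiator, UV and crosslink density.

I also need a network that can move. Too few crosslinks lose the alignment, while too many prevent actuation without load. Near the optimum, I can expect an unloaded length change of about a third between 30 and 125 °C. I'll blend for a theoretical crosslink density near 1.15 mmol/g and begin with the lamp on.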